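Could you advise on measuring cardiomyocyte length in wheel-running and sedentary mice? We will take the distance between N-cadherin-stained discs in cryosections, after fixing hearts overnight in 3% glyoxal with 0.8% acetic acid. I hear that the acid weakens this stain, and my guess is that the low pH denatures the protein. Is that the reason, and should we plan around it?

Yes, plan around it. Under those conditions mouse heart loses N-cadherin signal-to-noise severalfold, though not necessarily with every antibody. Miss one disc and you will measure two cells as one.

Denaturation is possible, but so are protein extraction and impaired antibody binding, and none has been demonstrated. I therefore wouldn't count on raising the pH as a fix.

Removing the acid works whatever the cause. Make the fixative from just 7.5 mL of 40% glyoxal and 92.5 mL of PBS, perfuse both groups, and fix overnight at 4 °C before measuring any lengths.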